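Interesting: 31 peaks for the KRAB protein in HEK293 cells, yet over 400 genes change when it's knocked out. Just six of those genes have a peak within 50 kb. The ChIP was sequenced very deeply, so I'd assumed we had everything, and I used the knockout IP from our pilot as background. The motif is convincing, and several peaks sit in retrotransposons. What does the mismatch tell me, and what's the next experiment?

Most of the 400 changes are probably indirect or clonal, but 31 peaks may also be an undercount, so I'd reanalyse before doing more bench work.

1. Check the pilot control's depth. MACS2 scales the larger sample down to the smaller, so a shallow knockout IP throws away your deep sequencing. At a gap of roughly tenfold or more, the full library can even give fewer peaks than a subset. To see if yours does, call about five random ChIP subsets near the control's depth. If they consistently find more, use those calls, and test completeness with relaxed calls (`-p 0.001 --scale-to large`) filtered by irreproducible discovery rate at 0.01 between subsets. Also call peaks against a deep input or without a control. If many new peaks carry the motif and lack knockout signal, sequence a matched knockout IP to similar depth.

2. Recover the repeats. KRAB zinc finger proteins often bind young retrotransposons, whose reads disappear under mapping quality filters. Retain multimappers and test enrichment by subfamily, then examine repeat expression with TEtranscripts.

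3. Look at direction and distance. Direct targets should mostly rise in the knockout, and derepressed elements can act as enhancers beyond 50 kb. Check whether any of your six genes encodes a regulator that could explain the rest.

The next experiment I'd do is a rescue, with RNA-seq on two or three independent knockout clones re-expressing the wild-type protein or a KRAB deletion. HEK293 clones can differ by hundreds of genes, so trust the changes that are shared and reversed. Add KAP1 and H3K9me3 ChIP-qPCR at your peaks to test for lost silencing.

To separate direct from downstream effects, use a degron with nascent RNA measurements over 2 to 24 hours, bearing in mind that established heterochromatin can persist.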